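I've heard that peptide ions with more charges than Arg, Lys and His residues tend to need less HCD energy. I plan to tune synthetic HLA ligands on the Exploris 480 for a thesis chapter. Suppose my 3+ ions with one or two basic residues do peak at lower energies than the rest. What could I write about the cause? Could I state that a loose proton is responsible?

I could state the group difference plainly, but offer that mechanism only as a possibility. A proton with no basic side chain to hold it may promote backbone cleavage. However, these ions can also differ in absolute charge, m/z, length and sequence, so higher charge itself may contribute. Comparing 3+ with 2+ of one peptide wouldn't separate the two, since both change together. My settings don't depend on the answer. I'll name both explanations, sweep NCE from 4 to 42 for every charge state, and use the optima I measure.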